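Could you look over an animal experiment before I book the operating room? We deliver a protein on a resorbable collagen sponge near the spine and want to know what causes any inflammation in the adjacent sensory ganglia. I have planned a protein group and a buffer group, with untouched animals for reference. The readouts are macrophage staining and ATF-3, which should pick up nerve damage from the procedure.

Add a group that gets the whole procedure but no sponge. Collagen carrying only buffer can recruit macrophages to ganglia and nerves lying apparently clear of it, and your present design would charge those cells to surgery. ATF-3 will not expose that mistake, as it can climb just as high in sponge-free animals that accumulate fewer macrophages.

Measure ATF-3 around day 1 and macrophages per area, in ganglion and nerve, around day 7. For each, subtract the sponge-free value from the buffer-sponge value. Extra macrophages with similar ATF-3 implicate the implant. The supporting evidence is narrow, so let this subtraction establish the size for your material.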